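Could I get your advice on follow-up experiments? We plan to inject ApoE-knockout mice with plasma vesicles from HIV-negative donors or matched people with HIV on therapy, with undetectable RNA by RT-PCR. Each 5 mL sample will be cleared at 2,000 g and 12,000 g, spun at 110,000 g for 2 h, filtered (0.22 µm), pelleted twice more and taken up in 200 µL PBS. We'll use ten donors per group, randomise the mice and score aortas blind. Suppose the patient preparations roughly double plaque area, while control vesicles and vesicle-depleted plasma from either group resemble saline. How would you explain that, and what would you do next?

My first thought is to follow an HIV particle through this preparation. At roughly 120 nm, it would survive clearing, pass the filter and pellet with the vesicles. But below a typical limit of 20–50 RNA copies/mL, 5 mL holds at most roughly 50–125 virions. Once injected, they would meet mouse cells they cannot productively infect. I can't see that trace doubling plaque.

What about a dissolved antiretroviral or cytokine? It would mostly be discarded at each spin, and the inactive depleted plasma argues against it anyway. A vesicle, meanwhile, endures hours of pelleting and perhaps some clumping, then is largely taken up by macrophages or endothelium within minutes of entering the circulation. Control vesicles are equally handled and equally foreign, yet do nothing.

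I would therefore conclude that the patients' vesicle fraction promotes atherosclerosis, probably through inflammatory activation or impaired endothelial repair, though I couldn't yet separate the influence of infection from that of therapy. Next I'd count particles and inject equal numbers to distinguish abundance from potency, then confirm that activity follows vesicles through size exclusion and immunodepletion. I'd measure mouse lipids, plaque macrophages and endothelial activation, profile vesicle RNAs and proteins, and test whether blocking a candidate removes the effect and loading it into control vesicles reproduces it.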